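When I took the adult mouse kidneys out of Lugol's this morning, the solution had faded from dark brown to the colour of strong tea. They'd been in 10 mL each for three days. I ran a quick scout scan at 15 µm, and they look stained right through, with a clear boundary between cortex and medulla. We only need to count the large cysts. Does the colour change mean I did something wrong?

No, the fading is normal. Lugol's gets its colour from iodine, so it becomes paler as the kidneys take the iodine up. A strong tea colour means there is still some left, and your scout shows that enough reached the centre. Go ahead and scan.

Rinse the kidneys briefly, blot them, and seal each in a tube so that it can't move or dry out. Avoid a long soak beforehand, because the iodine gradually washes out. Your 15 µm setting is ample for large cysts, and choosing a minimum diameter before you count will keep the kidneys comparable.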